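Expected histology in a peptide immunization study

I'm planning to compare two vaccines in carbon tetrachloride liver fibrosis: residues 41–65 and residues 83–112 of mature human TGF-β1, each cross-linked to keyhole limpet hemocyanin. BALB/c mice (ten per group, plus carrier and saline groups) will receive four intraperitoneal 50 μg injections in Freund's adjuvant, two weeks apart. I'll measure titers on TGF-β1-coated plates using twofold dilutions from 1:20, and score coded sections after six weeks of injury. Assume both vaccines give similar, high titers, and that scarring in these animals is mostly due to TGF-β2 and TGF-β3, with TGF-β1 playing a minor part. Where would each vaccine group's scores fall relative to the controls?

Any protection must pass from peptide to antibody, to folded cytokine, and finally to collagen. Much of the antibody will recognize carrier, linker or unfolded peptide. The plate detects only the remainder that binds adsorbed TGF-β1, so similar titers establish neither neutralization nor isoform range.

Some antibody could also bind TGF-β2 and TGF-β3. Both segments are roughly 70–80% conserved, and 83–112 has the longer identical stretches, particularly with TGF-β3. To reduce scarring substantially, however, that subset must recognize the native dimers, reach the liver and intercept locally activated cytokine before its receptors do. Each requirement leaves antibody behind. Substitutions interrupt the exposed regions of both segments, and antipeptide antibodies often bind folded proteins weakly. Some cross-binding is therefore plausible, but strong neutralization of the other isoforms is less likely.

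Freund's adjuvant could also alter liver inflammation, making carrier plus adjuvant the proper comparator.

Both vaccine groups should most likely score close to the carrier and saline controls, with substantial fibrosis and at most a small reduction from blocking TGF-β1. If either falls clearly lower, 83–112 is the likelier candidate, and its purified IgG should be tested for neutralization of each isoform before the benefit is attributed to TGF-β1.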